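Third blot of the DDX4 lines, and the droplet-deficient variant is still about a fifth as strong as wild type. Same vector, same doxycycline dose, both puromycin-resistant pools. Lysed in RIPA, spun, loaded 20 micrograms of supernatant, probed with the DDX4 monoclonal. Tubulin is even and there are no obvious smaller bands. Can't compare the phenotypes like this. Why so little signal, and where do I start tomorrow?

My first suspect is the antibody. Droplet-deficient DDX4 variants usually carry many changes in the disordered N terminus, and a monoclonal that binds there could under-report a perfectly well expressed protein. Start tomorrow by checking the immunogen against your mutations and probing the existing lysates for a shared tag, or with an antibody to the unchanged C terminus. If the bands even out, just switch antibodies.

Alongside that, harvest equal numbers of induced cells directly into hot 2% SDS buffer, shear the DNA, and run this beside RIPA supernatant and pellet at equal cell equivalents. Fix a coverslip of each pool and freeze cells for RNA too. These cover the other causes, in the order I'd suspect them:

- Fewer cells may be expressing the variant, since puromycin resistance doesn't guarantee induction. Staining with the tag or second antibody will show a few bright cells among negatives, and transgene qPCR will be low. Sort the pool if it is fluorescent, or remake both lines at matched low multiplicity.
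- The variant may be less stable, which often leaves no smaller bands. Suspect this if mRNA is equal but total protein is low. Try 10 micromolar MG132 for four to six hours, then confirm with a cycloheximide chase over about eight hours. A milder variant may be needed if turnover is fast.
- The variant may be in the pellet you discard, because a protein that can't form droplets can still aggregate. Equal signals in the SDS lysates would show this. Use whole-cell lysates from then on, and look for aggregates before trusting its phenotype.

If the difference is real, titrate doxycycline separately for each pool, from about 1 to 1,000 ng/mL, and bring wild type down to match. Check that it still forms droplets at that level, or else compare single cells with matched fluorescence. Include wild-type lysate at a half, a fifth and a tenth on tomorrow's gel so you can measure the gap properly.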